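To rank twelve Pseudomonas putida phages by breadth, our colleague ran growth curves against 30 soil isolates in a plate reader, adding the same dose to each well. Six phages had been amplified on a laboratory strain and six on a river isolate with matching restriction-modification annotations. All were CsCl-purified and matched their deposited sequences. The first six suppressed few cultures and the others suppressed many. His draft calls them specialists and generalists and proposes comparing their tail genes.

The ranking cannot yet be assigned to phage genes, because the two groups also differ in the bacterium that made them. A single genome can give very different ranges depending on its last host. On spot plates the gap can be severalfold, as wide as roughly 10% against 70% of a panel. Incoming phage DNA faces restriction in a well too, although the size of the effect in liquid needs measuring.

Verified sequences, CsCl and matching annotations leave this possibility open. None reveals or removes DNA methylation, the suspected explanation.

He should grow each plaque-purified phage on both strains, wherever both are permissive, and rerun the stocks together at equal titre in triplicate. Using one inhibition threshold, he can compare each pair by Dice similarity: twice the number of shared positives, divided by the sum of the two stocks' positives. Only phages produced on the same strain should be ranked against each other. If the specialists broaden after growth on the river isolate, the labels must go. Dilution plating will show whether suppression reflects productive infection.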